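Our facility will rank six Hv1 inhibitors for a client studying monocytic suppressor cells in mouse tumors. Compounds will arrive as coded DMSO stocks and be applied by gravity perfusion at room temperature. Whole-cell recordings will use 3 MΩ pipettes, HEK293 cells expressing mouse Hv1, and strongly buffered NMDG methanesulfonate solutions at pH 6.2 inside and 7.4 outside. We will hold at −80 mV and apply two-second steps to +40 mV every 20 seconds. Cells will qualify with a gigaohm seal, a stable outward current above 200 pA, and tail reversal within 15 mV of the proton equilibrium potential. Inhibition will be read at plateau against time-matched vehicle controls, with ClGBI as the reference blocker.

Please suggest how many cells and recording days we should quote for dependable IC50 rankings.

The number of cells depends mostly on how close a pair of compounds the client needs to separate. If log IC50 varies between cells with a standard deviation of about 0.2, which is a planning assumption, six cells per compound should distinguish potencies roughly two- to threefold apart. Resolving much smaller gaps would take several times as many recordings and would probably not change which compound goes forward.

Proton depletion during two-second steps could mimic block, but strong buffering, 20-second intervals and your stability requirement make that a modest risk. Rundown during a long concentration series is covered by the time-matched vehicle cells. Contaminating currents also seem unlikely to distort the ranking, since NMDG methanesulfonate removes most other charge carriers and you check reversal against a proton equilibrium potential near −70 mV. The channels should be closed at −80 mV and substantially activated at +40 mV.

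Compounds that must cross the membrane to reach their site may act slowly and look weak after a fixed short exposure. Reading at plateau deals with that, although it lengthens recordings and is the main reason to expect only four or five completed cells a day. Potency in suppressor cells within a warm, acidic tumor may differ, but you are using the right species of channel, and a ranking under defined conditions is what the client has asked for.

I would keep the protocol as written and quote 54 qualifying cells: six for each inhibitor, six for ClGBI and twelve for vehicle, with four or five cumulative concentrations per drug-treated cell. Allow about 15 recording days on one rig, comprising twelve for collection and three for range finding and failed sessions, and expect to attempt around 100 cells. The deliverable would be IC50 values with confidence intervals, with compounds inside about twofold of each other reported as tied.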